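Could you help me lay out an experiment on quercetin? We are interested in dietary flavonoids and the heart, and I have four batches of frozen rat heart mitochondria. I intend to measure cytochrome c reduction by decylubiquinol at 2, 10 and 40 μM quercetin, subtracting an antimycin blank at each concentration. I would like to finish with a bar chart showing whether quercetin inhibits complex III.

Give that chart three panels in identical absolute units: the total rate, the rate with antimycin and their difference. Quercetin is redox-active, and a rising blank can shrink the difference even when the total holds steady. That appears to be why 50 μM resveratrol lowers calculated activity in disrupted mouse brain mitochondria. It isn't established for quercetin in heart, but you will already have the readings needed to look.

Begin with vehicle and 40 μM, each with and without antimycin, then fill in the lower doses. Within each batch, take the changes from vehicle. The change in activity equals the change in total minus the change in blank. Put confidence intervals on all three across batches.

If the total falls over a steady blank, you have support for inhibition. If both rise equally, subtract normally. If the blank climbs and the difference narrows, report both movements and leave inhibition open. Then test quercetin without mitochondria against cytochrome c, quinol and the two together, and try oxygen consumption as a first independent readout.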